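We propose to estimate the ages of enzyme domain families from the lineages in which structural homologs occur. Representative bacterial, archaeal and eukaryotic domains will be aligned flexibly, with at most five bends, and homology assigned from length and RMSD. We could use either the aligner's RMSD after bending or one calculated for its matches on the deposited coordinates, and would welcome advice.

The first option judges a resemblance that the software has partly manufactured. Wherever components can be repositioned one by one, objects with ordinary components in common appear similar, however differently they are organized.

Unrelated enzymes share many short backbone fragments, so bending will bring them closer to true homologs in score, despite the five-bend limit. One false relative in a distant lineage could make a young family look ancient.

Please adopt the second option, since rigid scoring of flexible matches discriminates better. State that fragment transformations will be discarded, and that all N matched Cα pairs will enter a single superposition of the original structures, without outlier removal. Train the slope m and cutoff for RMSD − mN at a declared sensitivity, such as 90%, and date the families from those calls.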